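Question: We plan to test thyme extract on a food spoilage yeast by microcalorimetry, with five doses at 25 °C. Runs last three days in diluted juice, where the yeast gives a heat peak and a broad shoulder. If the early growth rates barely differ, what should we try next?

Best answer: You'd be judging a many-part response by one score, and such scores look flat when parts hold steady or counteract each other. Plant pathologists see this when a resistance gene relieves yellowing, but persistent leaf curling keeps the overall disease grade high.

Your first peak could be the curling and your shoulder the yellowing, so you might discard an active extract. That is unproven for your yeast, but the same traces can test it.

Inhibitors can alter later phases, or make compensating changes in maximal rate and affinity, with little effect on initial growth. Before raising doses, replot heat flow against cumulative heat. Treat peak and shoulder as consecutive phases and, where heat tracks biomass, fit each for maximal rate and apparent nutrient affinity. Compare both with the control's corresponding phase, looking for shifts that grow with dose.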